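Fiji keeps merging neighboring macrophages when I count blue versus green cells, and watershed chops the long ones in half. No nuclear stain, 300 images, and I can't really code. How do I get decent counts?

I'd switch to Cellpose for finding the cells and keep Fiji for measuring color. It's free, has a graphical interface and needs no nuclear stain. It also handles elongated macrophages much better than watershed, which cuts wherever a shape narrows.

First, add the blue and green channels into one grayscale image using Fiji's Image Calculator with 32-bit output, so both populations are visible. Try Cellpose's default model on about ten images, including crowded fields. If your version asks for a diameter, enter a typical cell's in pixels. If it still makes mistakes, correct the outlines by hand and use the training menu to teach it your cells.

Running the whole folder takes one command, which you can adapt from the Cellpose documentation, with masks saved as PNG or TIFF. It can be slow without a graphics card, so your imaging core's computer may help. In Fiji, the LabelsToROIs plugin can then measure cells in batches without coding. Use the original, background-subtracted channels, and shrink the outlines by a pixel or two to limit spillover from neighbors.

In a spreadsheet, divide each cell's mean blue by its mean green. Set the cutoff from each experiment's negative control, for example at its 99th percentile, and apply it to all images taken with the same settings. Exclude debris and cells touching the image edge. Before running all 300, compare against hand counts on five to ten images you didn't train on. Agreement within about five percentage points, with no bias between conditions, is usually enough.

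If installation is a barrier, try Fiji's Find Maxima on a blurred copy of the combined image, adjusting prominence until you get about one point per cell, then measure both colors at those points. Failing that, use Cell Counter on randomly chosen, blinded fields. About 200 to 300 cells per well gives a decent percentage without counting every image.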